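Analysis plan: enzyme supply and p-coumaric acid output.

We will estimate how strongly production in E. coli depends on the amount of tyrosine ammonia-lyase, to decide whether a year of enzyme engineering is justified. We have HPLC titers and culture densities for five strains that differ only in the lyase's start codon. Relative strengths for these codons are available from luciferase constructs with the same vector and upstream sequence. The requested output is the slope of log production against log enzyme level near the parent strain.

Enzyme level will be measured on the lyase itself. Luciferase values will not enter the fit, because codon strengths can move severalfold and swap order between genes despite identical upstream DNA. A supposedly weak strain that actually expresses well would flatten the slope and could wrongly cancel the project.

1. We will check for nearby in-frame starts, then quantify lyase in all five strains by immunoblot over a wide dilution series. No codon will be presumed silent.
2. If the levels cluster, we will randomize all three start positions, confirm even base representation, and screen about 100 colonies for product and biomass alongside the parent.
3. Clones spanning the output range, including several with parent-like titers, will be sequenced, rebuilt and assayed for protein and product in independent cultures.
4. We will regress log production per unit biomass on log measured lyase near the parent's level. A slope near one favors enzyme engineering, while a slope near zero points to another limit.

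Few genes have been examined for such shifts, so we will also report how our measured ranking compares with the luciferase ranking.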